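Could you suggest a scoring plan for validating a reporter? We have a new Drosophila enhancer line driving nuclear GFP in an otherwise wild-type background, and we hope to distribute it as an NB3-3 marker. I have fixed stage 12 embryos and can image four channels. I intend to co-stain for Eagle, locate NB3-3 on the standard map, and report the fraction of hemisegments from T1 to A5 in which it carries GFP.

Use your four channels for GFP, Eagle, Engrailed and Msh. The thorax has five Eagle-positive neuroblasts per hemisegment against four in the abdomen, counting the NB6-4 glioblast. The additional cell, provisionally NB3-4, sits where you would look for NB3-3, so the map could lead you to approve a line that labels the wrong cell.

Assign identities with GFP hidden, in embryos that have completed delamination. Exclude Engrailed-positive NB6-4 and NB7-3, leaving three thoracic or two abdominal candidates. Call the Msh-negative one NB3-3. Of the Msh-positive cells, NB2-4 lies anterolateral to it, and thoracic NB3-4 lies immediately medial. Check that this medial cell is absent from the same embryo's abdomen.

Then reveal GFP and report its frequency in each cell, keeping thorax and abdomen separate. In sibling embryos, use Deadpan to rule out progeny, Ems to confirm NB3-3 and Eyeless to confirm NB3-4.

The fifth cell rests on limited evidence, so note how often you can find it. Describe the line by its markers as well, because maps disagree about the name NB3-4.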